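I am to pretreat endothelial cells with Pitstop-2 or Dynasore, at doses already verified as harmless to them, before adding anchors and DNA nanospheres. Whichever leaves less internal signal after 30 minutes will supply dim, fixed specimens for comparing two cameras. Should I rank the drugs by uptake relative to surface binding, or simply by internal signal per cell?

Toxicity is the obvious worry, but these doses have already passed that test.

What catches my eye is a blocker judged by the end product of two consecutive steps. If it hinders both, its advertised step collects all the credit. That can happen here, since endocytosis inhibitors given beforehand can reduce nanosphere attachment as well as uptake, even with synthetic anchors, for reasons unknown. Internal signal could then exaggerate the block on entry.

But that error needs a claim about entry, and I am making none. A cell that is dim because fewer spheres stuck will test a camera perfectly well. Adjusting for binding could even make me choose the brighter specimen.

I will take the second way. I'll image both sets with identical settings, subtract background, and pick the lower internal signal per cell. The slides will be labelled with drug, dose and "low internal signal".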